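The knees of a mouse can light up on PET days after it receives cells loaded with radioactive zirconium. Much of that signal is metal shed by dying cells and trapped in bone. A metal-binding drug helps the animal excrete it.

Nanovials are small open particles that each hold one cell and catch its secreted antibody. While cells are loaded together, stray antibody reaches the wrong particles and makes idle cells seem active. A soluble blocker intercepts it. In each method, a lasting signal becomes separated from what it represents.

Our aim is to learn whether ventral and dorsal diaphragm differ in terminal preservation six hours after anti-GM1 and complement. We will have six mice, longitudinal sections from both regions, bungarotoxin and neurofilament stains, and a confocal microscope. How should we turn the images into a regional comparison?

Any measure of how much stain remains would assume that label and structure vanish together. When the label lasts longer, the structure is overcounted. Match the parts:

- **The thing sought** is a living cell, a secreting cell, or here an intact terminal.
- **The evidence** is zirconium, captured antibody, or neurofilament.
- **The false positive** is labelled bone, a coated particle, or a broken terminal that still stains.

Intensity or positive counts could thus make both regions seem spared and conceal a difference. Unlike the other labels, neurofilament stays where it belongs, so there is nothing to intercept.

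Measure continuity, because at six hours neurofilament can be fragmented without being lost. Agree criteria using pilot injured and uninjured tissue. Select at least 100 endplates per region per mouse by bungarotoxin alone. Blind to region, classify terminals as normal, fragmented or absent, checking gaps through the z-stack. Compare regions within each mouse by the percentage with normal, continuous branches, counting fragmented terminals as injured.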